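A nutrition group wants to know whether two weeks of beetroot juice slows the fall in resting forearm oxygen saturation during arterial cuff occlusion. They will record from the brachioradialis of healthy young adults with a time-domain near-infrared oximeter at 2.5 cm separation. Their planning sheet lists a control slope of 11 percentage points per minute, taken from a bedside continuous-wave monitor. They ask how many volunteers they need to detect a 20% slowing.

The planning slope comes from a different instrument.

**Which slope should they assume?** About 4 points per minute, taking 70% to roughly 58% in three minutes. Continuous-wave figures and oxygen-consumption calculations can overestimate it about 2.5-fold.

**Won't deeper sensing make it steeper?** They cannot assume so, because the reported rate depends on both sampled volume and algorithm.

**What happens to recruitment?** The expected effect shrinks from 2.2 to 0.8 points per minute, requiring roughly seven times as many volunteers at equal variance. Reference data are thin, so they should pilot both slope and variance.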